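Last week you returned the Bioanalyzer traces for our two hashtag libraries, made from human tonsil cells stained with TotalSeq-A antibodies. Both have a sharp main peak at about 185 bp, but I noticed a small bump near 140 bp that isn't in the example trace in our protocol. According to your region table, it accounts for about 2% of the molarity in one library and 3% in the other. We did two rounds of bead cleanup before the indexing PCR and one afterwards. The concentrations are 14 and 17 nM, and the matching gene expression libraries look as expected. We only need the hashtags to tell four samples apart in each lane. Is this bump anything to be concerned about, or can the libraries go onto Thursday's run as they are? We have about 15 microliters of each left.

Both libraries can go onto Thursday's run as they are. A sharp peak at about 185 bp is what you want for TotalSeq-A hashtags, and a bump of 2 to 3% is too small to matter.

It is most likely a little primer-derived product carried over from cDNA amplification, or adapter dimer from the indexing PCR. You don't need to work out which. Short fragments with both adapters cluster more efficiently, so it could take somewhat more than its share of the hashtag reads, but those reads won't match a hashtag and will be dropped during counting. You'll have plenty left to distinguish four samples.

I wouldn't do another bead cleanup, since 140 and 185 bp are hard to separate and you'd lose good library for little gain. At 14 and 17 nM, 15 microliters is ample for this run and a repeat.

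Pool using the concentrations you have, aiming for about 1,000 to 2,000 hashtag read pairs per cell, which usually means 5 to 10% of the pool. When you submit, flag them as TotalSeq-A libraries. The standard hashtag primers give a single i7 index, so the sample sheet needs to allow for that if your gene expression libraries are dual indexed.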